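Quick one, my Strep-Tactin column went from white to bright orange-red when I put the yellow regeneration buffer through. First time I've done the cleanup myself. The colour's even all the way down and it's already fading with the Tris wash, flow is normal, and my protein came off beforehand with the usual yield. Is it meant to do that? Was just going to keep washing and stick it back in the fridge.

Yes, that's exactly what it should do. The yellow dye is HABA, which turns orange-red as it binds Strep-Tactin and displaces the desthiobiotin. An even colour all the way down means the whole bed has been regenerated.

Keep washing until the resin is white again, then cap both ends and store it upright in the fridge, with a little wash buffer above the bed so it doesn't dry out.

If the last of the colour is slow to go, 100 mM Tris base at about pH 10.5 clears it faster. Just follow that straight away with about eight column volumes of your usual pH 8 wash buffer, and it's ready for the next prep.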